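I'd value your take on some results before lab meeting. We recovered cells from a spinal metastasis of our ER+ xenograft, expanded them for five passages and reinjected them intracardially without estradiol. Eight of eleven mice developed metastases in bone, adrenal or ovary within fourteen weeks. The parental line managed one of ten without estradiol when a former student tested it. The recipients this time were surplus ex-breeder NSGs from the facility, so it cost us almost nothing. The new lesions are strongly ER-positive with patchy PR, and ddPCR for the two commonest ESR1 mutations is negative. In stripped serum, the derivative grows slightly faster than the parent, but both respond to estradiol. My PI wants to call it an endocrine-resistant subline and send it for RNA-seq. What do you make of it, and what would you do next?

I wouldn't call it resistant yet. You changed both cells and hosts, and I suspect the hosts. Some ER+ lines that need estradiol in young mice metastasize widely without it in mice over a year old, even after ovariectomy. Intact ovaries also supply estrogen, and your derivative still responds to it.

1. Check the ages, ovarian status and cell doses in both experiments, since ex-breeders aren't always that old, and freeze early passages now.
2. Compare both lines in fulvestrant and 4-hydroxytamoxifen dose responses. Similar curves argue against resistance.
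3. Inject both lines concurrently into young mice and matched ex-breeders, about ten per group plus spares for age-related deaths, without estradiol. If money is tight, start with both in ex-breeders. Equal take there points to the host.
4. Send RNA-seq if the derivative's advantage holds, and reserve "resistant" for growth despite ovariectomy or endocrine treatment that suppresses the parent in mice of the same age.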